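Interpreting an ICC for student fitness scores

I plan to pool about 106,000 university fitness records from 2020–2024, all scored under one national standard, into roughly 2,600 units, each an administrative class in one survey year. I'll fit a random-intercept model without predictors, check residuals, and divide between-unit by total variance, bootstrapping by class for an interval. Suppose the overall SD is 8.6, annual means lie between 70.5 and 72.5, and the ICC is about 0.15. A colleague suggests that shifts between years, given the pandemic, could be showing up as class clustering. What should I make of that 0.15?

Each unit sits within a single year, so a model without predictors does count differences between annual means as between-unit variance. Your colleague's mechanism is real, and your figures let us put a ceiling on its size.

An SD of 8.6 gives a total variance of about 74. An ICC of 0.15 assigns about 11.1 of that to differences between units and 62.9 to differences within them. The annual means span only 2 points, so their variance can be at most 1, and reaching that would require half the records to sit at 70.5 and half at 72.5. Five evenly spaced means from similarly sized years would give 0.5.

Removing the largest possible year contribution leaves a between-unit variance of about 10.1 out of 73, for an ICC of roughly 0.14. Year shifts can thus explain no more than about 9% of the between-unit variance. To account for most of it, the annual means would need an SD approaching 3 points, which cannot fit within your range. Adding year as a fixed effect would lower the ICC by about 0.01 at most.

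You can read the 0.15 as real, moderate clustering and report it with your bootstrap interval. About 15% of the variation in scores lies between class-year units and 85% among students within them, and the pandemic-era shifts in annual means contribute very little to that resemblance among classmates.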